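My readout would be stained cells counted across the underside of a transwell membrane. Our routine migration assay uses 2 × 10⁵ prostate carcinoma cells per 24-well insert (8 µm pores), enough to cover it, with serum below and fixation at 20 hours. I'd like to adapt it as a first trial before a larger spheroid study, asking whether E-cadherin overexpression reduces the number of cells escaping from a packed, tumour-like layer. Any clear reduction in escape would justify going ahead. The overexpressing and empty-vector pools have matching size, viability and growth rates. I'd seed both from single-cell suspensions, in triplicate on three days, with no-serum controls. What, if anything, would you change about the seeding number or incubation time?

Let's see what that number means on the membrane. A 24-well insert has about 0.33 square centimetres, so you're seeding around 600,000 cells per square centimetre, which is packed and probably piled up in places. That would bother me if you wanted the motility of individual cells, because neighbours sticking together would confound it. But restraint by neighbours is part of what you're asking about, and thinning the layer would remove the contacts E-cadherin needs.

They do start as single cells, though, so could some slip through before junctions form? Probably a few, especially if dissociation has clipped the surface E-cadherin. Still, at this density they touch as soon as they settle, and cadherin contacts should rebuild within a few hours, leaving most of the 20 hours for any restraint to act. Early escape would tend to shrink the difference, and you only need a clear reduction. Shortening the incubation would give that early period more weight.

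Would going longer help, then? The serum gradient runs down with time, and division underneath contributes more to the count, so I can't see much gain. I also wondered about the underside filling up and hiding a difference, but you already count this assay at this density and time, and the effect you're looking for would make it less crowded.

What else could lower the count? Bigger cells, poorer survival or slower growth could, but you've matched all three. E-cadherin might reduce motility or the response to serum as well as holding cells together, yet either would still mean fewer cells leaving a packed layer, and would still justify trying spheroids. Your no-serum wells show how much escape happens without the attractant, and three separate days will show whether a reduction repeats.

So I wouldn't change either setting. Seed 2 × 10⁵ cells, fix at 20 hours, and run it as you've planned.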